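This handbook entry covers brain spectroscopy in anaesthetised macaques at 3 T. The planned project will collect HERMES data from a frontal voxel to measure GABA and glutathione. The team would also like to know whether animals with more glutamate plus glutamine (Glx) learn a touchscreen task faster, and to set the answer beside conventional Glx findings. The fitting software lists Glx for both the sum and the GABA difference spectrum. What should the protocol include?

1. Add short-echo-time PRESS in the same voxel and make it the primary Glx measure. In human adolescents and young adults, neither HERMES estimate reliably ranks individuals as PRESS does in the cingulate or thalamus, using Siemens 3 T scanners and Osprey.
2. Allow about two minutes for 64 averages repeated every 2 seconds, plus setup and a water reference, so that the addition fits the anaesthesia schedule.
3. Calculate the Spearman correlation of each HERMES estimate with PRESS across animals, with confidence intervals. Labs get differing results, and the human finding does not establish what happens in macaques.
4. Do not rescale HERMES values to stand in for missing PRESS scans. Rescaling leaves the animals in the same order, so any disagreement survives.

Is this sure to work? You can rely on PRESS to keep your measurement comparable with conventional ones, although it is not established to be more accurate. Substituting HERMES for ranking is only worth trying, and requires a convincingly strong correlation in step 3. Run the learning analysis on PRESS.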